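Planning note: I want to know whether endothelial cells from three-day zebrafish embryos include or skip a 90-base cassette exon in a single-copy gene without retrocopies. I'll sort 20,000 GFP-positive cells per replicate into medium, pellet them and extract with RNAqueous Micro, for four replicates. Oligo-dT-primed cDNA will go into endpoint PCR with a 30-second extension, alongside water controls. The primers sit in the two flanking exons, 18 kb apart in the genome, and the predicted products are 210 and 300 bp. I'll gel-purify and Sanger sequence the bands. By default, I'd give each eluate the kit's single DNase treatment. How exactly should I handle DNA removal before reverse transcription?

I need to know whether leftover DNA could produce or distort a 210 or 300 bp band. At a little over 3 pg per diploid zebrafish cell, 20,000 cells contain roughly 60 to 70 ng of DNA, or 40,000 copies of my locus. Even if DNase removed 99%, a few hundred copies could remain in the eluate, so I can't assume the template is gone. What matters is whether it can amplify.

Across genomic DNA, my primers are 18 kb apart. Taq covers around 1 kb in 30 seconds, and even fast polymerases would fall well short of 18 kb in an ordinary reaction. Incomplete strands lack the opposite primer site, so they accumulate only linearly and remain invisible beside a short product that nearly doubles each cycle. Unspliced pre-mRNA copied from internal A-rich stretches faces the same length barrier. A processed pseudogene could give a convincing spliced-size band, but this gene is single-copy and has no retrocopies.

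Could residual DNA compete for primers or misprime? Only a fraction of each eluate reaches the PCR, so even undigested DNA would contribute less than a routine genomic PCR contains. An off-target product would have to match one of my sizes by chance, and Sanger sequencing would then expose it, because I will be reading the exon junctions. Amplicon carryover could mimic a real result, but the water controls address that, and further digestion of the RNA would not prevent contamination at PCR setup.

Extra cleanup does have a cost. These small cells probably yield only tens of nanograms of RNA, and another digestion or column would lose some, making a minor isoform easier to miss.

I see no credible route by which residual DNA changes the inclusion or skipping call. I'll give each eluate the kit's single DNase treatment, use its inactivation reagent as directed, and go on to reverse transcription as planned.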